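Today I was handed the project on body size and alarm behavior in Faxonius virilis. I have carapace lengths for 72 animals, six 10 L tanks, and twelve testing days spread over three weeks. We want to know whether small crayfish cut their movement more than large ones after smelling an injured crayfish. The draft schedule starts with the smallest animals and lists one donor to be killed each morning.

A quick analysis of that schedule could credit body size with differences that came from donors or dates. I need to mix sizes within days and give everyone the same cue.

That means storing it. Wound rinse from this species remains effective for around a month at −20°C, even when one donor's rinse is stretched to 10 L. Three donors can therefore replace twelve.

I will include both sexes, chill them for ten minutes and split them lengthwise without anesthetic. Five cuts each, through both claw palms and three abdominal joints, give ten faces to flush with 10 mL apiece. The filtered, pooled rinse goes straight into the freezer in 10 mL tubes. I will dilute one tube tenfold daily, which leaves a safety margin, and dose 20 mL per tank within 3.5 hours.

Reports on freezing disagree between labs, so I want water controls every day. With food odor before both observation periods, cue should reduce movement proportionally more than water does. If that gap narrows over the weeks, I will suspect my stock.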